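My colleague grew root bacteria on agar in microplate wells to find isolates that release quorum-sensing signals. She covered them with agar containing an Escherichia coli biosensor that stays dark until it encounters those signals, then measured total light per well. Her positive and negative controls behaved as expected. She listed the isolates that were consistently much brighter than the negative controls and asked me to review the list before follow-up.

Her shortlist can go forward. An overlay becomes a problem when a hit must darken the whole well: a poorly diffusing antibiotic leaves a shining border of survivors, and the reporter then belongs in broth. Her biosensor starts dark and is switched on by the product. Any cells the signal fails to reach stay dark, so they cannot drown out the responding ones. Comparing total light with the negative controls is appropriate. She should keep the agar format and confirm the bright isolates using culture extracts in the normal way.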